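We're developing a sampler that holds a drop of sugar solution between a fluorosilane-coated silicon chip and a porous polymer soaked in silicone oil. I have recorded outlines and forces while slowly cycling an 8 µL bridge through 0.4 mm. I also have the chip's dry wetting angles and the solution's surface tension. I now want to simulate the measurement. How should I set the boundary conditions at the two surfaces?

The usual choice is to give the chip its dry advancing and receding angles, or to treat it as slippery once oil arrives, and both can badly underestimate its angle range. Oil can creep across the drop yet only partly wet the chip, leaving a ridge that pins. The range can roughly double and lose its plateaus, while the infused polymer takes up nearly all the sliding.

1. Test the chip by growing and shrinking a sessile drop before and after oil reaches it. If the range widens, treat it as pinning. Estimate the oil's contact angle on the chip as well.
2. Measure contact radius and apparent angle θ against height at each end. A pinned chip shows an almost constant radius and a sloping angle loop. These measurements should replace the dry limits in your model.
3. Verify transfer with dyed oil, since outlines may not reveal the ridge.
4. Obtain γ from a cloaked pendant drop, because an oil coat can substantially lower the tension.
5. Put a small ridge at both plates and apply γ cos θ = γog cos θog − γod cos θod. Here og denotes oil–gas and od denotes oil–drop, and both oil angles are measured through the oil at the plate. With the two oil tensions and your estimate of θog, solve for θod at every height. Setting both oil angles to zero on the chip would build in complete lubrication.
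6. Test F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂) against your sensor, taking the contact radius R and signed principal curvature radii at the same plate.

Since measured angles are inputs, a matching simulation does not prove that a ridge exists. Support comes from slow glycerol–water bridges on methylated glass, without a resolved ridge. Your chip could differ, particularly if it sustains a continuous oil film, so let steps 1 to 3 decide.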